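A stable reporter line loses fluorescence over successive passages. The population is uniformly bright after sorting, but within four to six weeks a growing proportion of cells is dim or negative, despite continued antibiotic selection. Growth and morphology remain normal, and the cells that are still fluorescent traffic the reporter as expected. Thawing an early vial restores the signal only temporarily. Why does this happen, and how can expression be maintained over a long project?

This is most likely transgene silencing, which is especially common with CMV promoters and multicopy random integrations. Selection doesn't prevent it when resistance has its own promoter or needs very little expression, and even a slight growth advantage lets dim cells take over.

To check, treat dim cells with 2 to 5 mM sodium butyrate for 24 hours, or 1 µM decitabine for three days. Recovery supports silencing. If neither works, genomic qPCR will show whether the reporter has been lost.

For a long project:

1. Bank 20 or more vials just after sorting and thaw one every three weeks. This alone may be enough.
2. Monitor by flow cytometry and retire cultures below a fixed threshold, such as 90% positive. Re-sorting only buys time.
3. If you need continuous culture, rebuild with an EF1α or CAG promoter and link resistance downstream of the reporter through an IRES, so silencing costs the cell its resistance. A UCOE or AAVS1 knock-in, for human cells, adds protection.
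4. Choose several moderately bright clones and keep those that remain uniform for eight weeks without selection. The brightest often carry unstable arrays.

If bright cells prove to grow more slowly, use an inducible promoter and leave it off between experiments.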